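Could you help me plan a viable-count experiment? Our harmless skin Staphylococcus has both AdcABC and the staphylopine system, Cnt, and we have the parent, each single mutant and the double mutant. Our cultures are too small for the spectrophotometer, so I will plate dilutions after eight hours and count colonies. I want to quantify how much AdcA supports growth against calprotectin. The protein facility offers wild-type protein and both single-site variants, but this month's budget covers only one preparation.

Most people would order the zinc-only variant, expecting a cleaner test of a zinc importer. Spend your budget on wild-type protein instead. The variant lacks the site that also captures manganese and ferrous iron, and those freed metals appear to hamper zinc uptake through staphylopine. Despite binding half as much zinc, it can produce an adcA defect that is undetectable with native protein. Counting colonies does nothing to remove that difference.

1. Hold the background metals constant. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Adding excess manganese could recreate the variant's problem.
2. Pick doses that run from no inhibition to strong inhibition of the parent. Include protein-free cultures of every strain, match the inocula, and disperse clumps before plating.
3. Calculate R for each strain as colony-forming units per ml with protein divided by the value without. Report 1 − R(mutant)/R(parent) for each dose, keeping different proteins separate.
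4. If the adcA mutant keeps pace with its parent, examine the cnt and double mutants. A double mutant that does worse than either single mutant shows that the systems cover for each other.
5. When funds allow, run both single-site variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only protein points toward the metals it leaves free. That series tells you whether AdcA matters while other metals remain available.
6. To probe the cause, hold zinc and protein fixed, titrate manganese and iron separately, and look for a widening defect.

The evidence for this effect is narrow, so measure its size in your strain. Interference is an inference, and the responsible metal is unknown. Read the titrations cautiously, because added metals may also injure zinc-starved cells in other ways.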